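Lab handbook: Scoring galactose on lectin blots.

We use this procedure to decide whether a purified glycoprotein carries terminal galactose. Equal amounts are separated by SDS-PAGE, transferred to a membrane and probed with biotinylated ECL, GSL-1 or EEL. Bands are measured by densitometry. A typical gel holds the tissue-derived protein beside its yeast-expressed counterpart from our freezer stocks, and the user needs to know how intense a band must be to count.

1. Test the yeast lane against blank membrane for each lectin. Yeast protein showing only high-mannose N-glycans can bind all three, and may give more ECL or GSL-1 signal than galactosylated protein. Using it as the baseline can therefore hide real positives. Evidence is sparse and labs disagree, so check every stock.

2. Prepare negative lanes from the tissue protein, because these differ only in the sugar removed. Use β1-4-galactosidase for ECL, α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, or PNGase F for N-linked ligands. Include mock digests and verify removal independently.

3. Confirm equal transfer with an antibody and load a dilution series, since band rankings can change with input.

4. Set the threshold at the mean plus three standard deviations of replicate digested lanes. Investigate strong residual bands first, as they inflate it.

5. Probe a parallel blot with ConA or microvirin, because mannose-rich bands make galactose lectin binding ambiguous.

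6. Report galactose only for bands above threshold that fade on digestion, with galactosidase sensitivity or mass spectrometry as support. PNGase F alone cannot distinguish galactose from mannose.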